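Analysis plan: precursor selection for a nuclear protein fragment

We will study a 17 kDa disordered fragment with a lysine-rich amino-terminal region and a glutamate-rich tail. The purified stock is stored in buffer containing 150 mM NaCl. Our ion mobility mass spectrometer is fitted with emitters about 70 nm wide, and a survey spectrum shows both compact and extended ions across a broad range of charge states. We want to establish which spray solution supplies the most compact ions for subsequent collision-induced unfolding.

Rationale. Our primary condition will be 20 mM ammonium acetate without NaCl, after thorough buffer exchange. Charge mapping suggests that the two ends attract. Keeping salt in the hope of compacting the ions would screen this attraction, shifting the population towards higher charge and extended shapes. We expect that to outweigh any effect of sodium adducts.

Conditions. We will calculate I = ½Σcᵢzᵢ² from the concentration and charge of every ion, including ammonium and acetate. The comparators will be 80 mM ammonium acetate (I = 80 mM) and 20 mM ammonium acetate with 60 mM NaCl (also 80 mM). Any Tris or phosphate condition will be assessed separately, because ionic strength alone cannot rank different buffer chemistries.

Acquisition. Each solution will be prepared in triplicate. Emitter size and gentle source settings will stay constant, and mobility will be recorded for every charge state.

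Outcomes. The overall collision cross section (CCS) distribution will be P = Σwₖpₖ, where pₖ is the unit-area distribution of charge state k and wₖ is its share of the protein intensity. This captures movement between states that a single state would conceal. We will compare mean CCS and compact fraction, using one cutoff throughout.

Selection. We will use the lowest ionic strength that gives stable spray and soluble protein, provided the measured compact fraction supports it. The precursor will be an intense, low charge state with compact mobility.

Checks. We will compare CCS across sodium adduct counts within each state, expecting little change, and run myoglobin as a folded control that should not expand. If material permits, diffusion NMR will test for expansion in solution.

Limits. The prediction rests on one other disordered protein and does not cover unfolding curves. Results will be reported as relative population shifts, because electrosprayed ions are kinetically trapped.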